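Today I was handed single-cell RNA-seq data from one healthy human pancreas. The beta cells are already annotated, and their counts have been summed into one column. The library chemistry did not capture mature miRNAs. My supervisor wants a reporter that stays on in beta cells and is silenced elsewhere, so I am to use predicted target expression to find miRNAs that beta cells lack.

My first impulse is to pick the families with the highest targets. But that column is still one profile, and I would be comparing different genes. Raised targets don't identify scarcer miRNAs than unshifted targets do. Once a miRNA is too rare to repress, being rarer probably changes nothing, and raised sets may stand out through their long, GC-poor 3′UTRs. Sequencing doesn't remove that problem.

What I can do is exclude likely active families. I'll keep expressed genes, assign conserved seed matches, and require more than 50 targets per family. Against all expressed predicted targets, I'll run one-sided Wilcoxon and Welch tests for lower log expression, then rank families by targets below versus above the background median. Any two of three criteria will flag a family: p < 0.1 in each test, or a place in a similarly sized list of top ratios.

Everything else stays equally eligible, whether raised or flat. Some abundant miRNAs leave no trace, and I don't know how accurate this is on pooled cells, so I'll request RT-PCR on sorted beta cells before anyone clones.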